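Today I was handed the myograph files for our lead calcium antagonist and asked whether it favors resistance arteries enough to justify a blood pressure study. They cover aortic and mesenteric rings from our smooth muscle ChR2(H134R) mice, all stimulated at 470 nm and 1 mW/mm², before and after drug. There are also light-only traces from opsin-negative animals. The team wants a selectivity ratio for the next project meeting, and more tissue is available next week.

Most people would divide mesenteric inhibition by aortic inhibition, trusting that equal light makes a fair comparison. I can't trust that here. At this intensity, about half of an aortic contraction can survive complete L-type block, apparently on calcium entering through ChR2. Mesenteric muscle may express less opsin and so have less of that bypass. Our drug could look selective purely because of expression. The light may be alkalinizing the cells too, and the opsin-negative traces cannot reveal either effect.

So I first need an intensity for each vessel at which nifedipine abolishes the response.

I'll put the power meter at the tissue position and make sure the output holds at 0.01 mW/mm², with neutral density filters if necessary. For both vessels I'll collect plateaus from there to about 7 mW/mm², crowding the points below 0.2. Force builds slowly, so each gets seven minutes of continuous light. Then I'll repeat everything in 1 µM nifedipine, checking that KCl contraction is nearly gone.

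Each curve gets fitted with T = Tmax/[1 + (EL50/I)^s], for intensity I, half-maximal intensity EL50, and slope s. I'll plot 1 − T(blocked)/T(control), mark the last intensity giving 0.95, and choose a setting beneath it for each vessel, even though the forces will be smaller. If either setting exceeds 0.1 mW/mm², I must verify stable intracellular pH. The calcium explanation is inferred from drug effects, and the guide values come from one line's aorta, so my own curves decide.

Only then will I measure our compound's potency on fresh rings and calculate the ratio. Nifedipine goes in every session, and if much force survives it, the light comes down. I also need to check our compound's stability in blue light and request calcium current recordings, since other targets could reduce tension. For now, I'll tell the team that these files cannot establish selectivity.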